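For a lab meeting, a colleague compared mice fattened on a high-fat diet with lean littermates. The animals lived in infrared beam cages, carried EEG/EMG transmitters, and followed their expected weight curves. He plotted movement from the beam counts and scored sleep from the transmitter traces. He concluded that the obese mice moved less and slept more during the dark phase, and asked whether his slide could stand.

Check first which signal supplied the sleep totals. His came from EEG/EMG, so the comparison can stand. Trouble arises when sleep is inferred from pauses between beam breaks, which can hide the additional sleep of obese mice whether the cutoff is 20, 30, 40 or 50 seconds. He used the beams only to describe movement. He should go ahead, totaling sleep per mouse in each light phase and showing the group difference with its confidence interval, with the counts alongside as locomotor activity.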